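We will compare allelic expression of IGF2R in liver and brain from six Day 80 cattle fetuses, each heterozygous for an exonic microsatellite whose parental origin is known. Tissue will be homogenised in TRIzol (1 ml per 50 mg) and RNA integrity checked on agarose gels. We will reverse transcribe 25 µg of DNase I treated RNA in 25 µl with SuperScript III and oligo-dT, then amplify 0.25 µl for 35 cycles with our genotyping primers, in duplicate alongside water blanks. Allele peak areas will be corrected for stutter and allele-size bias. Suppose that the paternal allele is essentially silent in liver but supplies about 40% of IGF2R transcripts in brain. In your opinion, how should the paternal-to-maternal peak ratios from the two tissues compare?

Let's follow a transcript from the fetus to the peak. While the tissue waits for dissection it may begin to decay, but maternal and paternal messages are almost identical and should decay alike, and a short wait will not undo an imprint. TRIzol then stops both transcription and RNases. At reverse transcription our message is in a crowded tube, since 25 µg is about five times the usual upper input for SuperScript III. That may reduce yield, but both alleles have poly(A) tails and compete on equal terms, so the ratio should survive.

Now we follow any genomic DNA that came along. It carries both alleles equally, our genotyping primers will amplify it, and water blanks will not reveal it. Could it make the silent allele look active? To reach the PCR it must escape both the TRIzol phase separation and DNase I. Each reaction receives the equivalent of 250 ng of RNA. If residual DNA were 0.1% of that mass, we would have 250 pg, or roughly 40 copies of each allele. Against that, a gene expressed as well as fetal IGF2R should supply, at a rough estimate, tens of thousands of cDNA copies. We would need thousands of genomic copies to blur the contrast, which implies a gross failure of the cleanup. The 35 cycles amplify both templates together and give DNA no advantage. A no-RT reaction would confirm this cheaply, but we have little reason to expect a distortion.

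With stutter and size bias corrected, we should therefore see a paternal-to-maternal ratio close to zero in liver and about 40/60, or 0.67, in brain. Liver will look essentially maternal-only, while brain will show two clear peaks, with the paternal about two-thirds the area of the maternal.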